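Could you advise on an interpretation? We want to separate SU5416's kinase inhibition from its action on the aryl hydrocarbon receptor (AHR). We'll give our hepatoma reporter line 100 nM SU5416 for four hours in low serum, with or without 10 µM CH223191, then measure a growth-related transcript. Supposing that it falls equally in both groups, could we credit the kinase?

You would be eliminating a pathway because its inhibitor changed nothing. That works only if the inhibitor stops the particular stimulus used, and blockade of one ligand needn't extend to another. If AHR stays active in both groups, you could credit the kinase with the receptor's work.

SU5416 can largely escape CH223191 in short hepatoma assays, despite your hundredfold excess, while still acting through AHR. Nobody knows why, and other labs' findings are mixed, so check with your dioxin-responsive reporter. Titrate the antagonist against 100 nM SU5416, with 1 nM TCDD alongside as a control for blockade. I would expect TCDD to be inhibited and SU5416 to stay near its uninhibited level. If so, measure your transcript in AHR-deficient and receptor-restored cells, and call the fall AHR-independent only if it persists without the receptor.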